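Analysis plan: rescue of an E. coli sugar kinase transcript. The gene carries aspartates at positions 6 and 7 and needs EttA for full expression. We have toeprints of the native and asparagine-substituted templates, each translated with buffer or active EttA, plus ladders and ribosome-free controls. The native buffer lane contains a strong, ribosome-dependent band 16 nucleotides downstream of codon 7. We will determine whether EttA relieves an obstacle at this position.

Calling any fading of this band rescue could mistake uneven loading for EttA activity. We will therefore express its intensity as a fraction of total lane signal, require its absence from the asparagine template with buffer, and then compare the two native lanes. Clearance by EttA will indicate a rescued stable stall.

Capture with ATPase-deficient EttA-EQ2 becomes useful when a motif leaves no toeprint without the factor, probably because ribosomes detach. Here they remain bound and visible with buffer alone, so the ordinary comparison will proceed on the existing lanes.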